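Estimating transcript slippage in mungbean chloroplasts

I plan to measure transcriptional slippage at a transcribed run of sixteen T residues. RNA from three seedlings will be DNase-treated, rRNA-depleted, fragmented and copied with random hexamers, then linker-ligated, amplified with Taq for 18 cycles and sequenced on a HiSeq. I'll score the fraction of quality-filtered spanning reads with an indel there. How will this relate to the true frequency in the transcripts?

A run of sixteen T residues is slippery for every polymerase in this workflow. The same weak pairing that lets RNA polymerase lose its register also lets reverse transcriptase and Taq lose theirs, and a base gained or lost during library preparation looks exactly like one gained or lost in the chloroplast.

At this length, the effect is large. Taq slips on such runs at very roughly a percent or more per copying, so 18 cycles could leave ten percent or more of the molecules altered, mostly one base shorter. Reverse transcription and cluster amplification add further errors. This background could equal or swamp the biological signal. Quality filtering will not remove it, because a slipped molecule can be read perfectly, and three seedlings will agree because they share the chemistry.

Your fraction will therefore overestimate the true frequency, possibly many times over, and you could get a substantial value with no transcriptional slippage at all.

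To measure the background, put chloroplast DNA through the same ligation, amplification and sequencing. Also process a chemically synthesised, length-verified RNA containing the run and its flanks, which captures reverse transcription errors too. A T7 transcript is a poor standard because that polymerase also slips. Use unique molecular identifiers and fewer cycles with a high-fidelity polymerase, and score insertions and deletions separately. Only the excess over the RNA control can be credited to the transcripts.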